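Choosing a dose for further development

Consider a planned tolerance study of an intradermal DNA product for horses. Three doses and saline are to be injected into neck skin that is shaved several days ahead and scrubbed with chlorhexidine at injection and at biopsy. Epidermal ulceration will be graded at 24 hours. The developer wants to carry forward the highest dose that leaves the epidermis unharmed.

The usual first move is to pick the highest dose that scores no worse than saline. This fails when saline sites are themselves ulcerated, as should be expected here. Shaving and scrubbing suffice to ulcerate equine epidermis microscopically, even with days between razor and biopsy, and that injury may obscure a dose's effect.

Inspect the identically prepared controls first. Count ulcers against a dose only where they exceed that horse's control level. If the controls are ulcerated, call no dose harmless on the strength of a tie, and defer the epidermal dose limit until it can be tested against intact controls.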